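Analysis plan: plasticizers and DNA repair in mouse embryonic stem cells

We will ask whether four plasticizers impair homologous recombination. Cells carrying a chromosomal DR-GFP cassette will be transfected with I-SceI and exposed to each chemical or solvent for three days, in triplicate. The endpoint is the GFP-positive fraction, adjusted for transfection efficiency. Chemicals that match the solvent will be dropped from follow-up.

Before dropping any chemical, run it and solvent without I-SceI at matching dose and duration. A chemical that generates GFP by itself can conceal reduced recombination, and triplicates and transfection adjustment will preserve that error. Evidence for this artifact is narrow, so each chemical will be checked directly.

Where background is unchanged, the planned comparison stands. Where it rises appreciably against the I-SceI signal, we will label the endpoint confounded and remeasure with pre-cut, non-replicating reporter plasmids, normalized to identically treated intact plasmids. These provide only supporting evidence about chromosomal repair.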